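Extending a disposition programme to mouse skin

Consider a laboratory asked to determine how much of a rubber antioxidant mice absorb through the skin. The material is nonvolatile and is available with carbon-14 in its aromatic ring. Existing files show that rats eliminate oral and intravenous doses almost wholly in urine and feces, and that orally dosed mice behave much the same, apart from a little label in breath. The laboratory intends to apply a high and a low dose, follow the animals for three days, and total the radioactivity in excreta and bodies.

The proposed total omits expired air. Label exhaled as CO₂ has already crossed the skin, so leaving it out biases absorption downward. Low volatility and ring labelling do not prevent its formation, and rats do not establish what mice will do. Oral mouse results set no upper limit either. After a low dermal dose, breath can carry roughly a quarter of the absorbed label even when the oral loss is small.

Collect expired air for every new species and route, including the lowest dose.

1. Protect the application site from grooming, and place each animal alone in a sealed, flow-through glass chamber that separates urine and feces.
2. Lead the outflow through four ice-cooled traps. The first two contain isopropanol for volatile organics, and the last two contain 1 N sodium hydroxide for CO₂.
3. Renew the traps at 4, 8, 12 and 24 hours and daily thereafter. Count them individually, renewing more often if the second of either pair shows breakthrough.
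4. Calculate absorbed dose as urine + cage rinse + feces + gut contents + tissues + remaining carcass + CO₂ + exhaled volatiles. Tabulate washed application-site skin separately as potentially absorbable.
5. Aim for 90–110% recovery, and judge the deficit against the absorbed fraction, since unabsorbed material can dominate the total.
6. Verify the source of trapped activity. A dosed chamber with no animal reveals evaporation, barium carbonate precipitation confirms CO₂, and the radiochemical impurity level shows whether a contaminant could account for it.

Traps may be discontinued only after a full-length pilot under matching conditions shows negligible exhalation. A study completed without them gives a lower bound, unless its recovery is essentially complete.

The evidence on the size of this loss is narrow, and it does not separate the effects of route, dose and duration. No general correction factor can replace the measurement.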